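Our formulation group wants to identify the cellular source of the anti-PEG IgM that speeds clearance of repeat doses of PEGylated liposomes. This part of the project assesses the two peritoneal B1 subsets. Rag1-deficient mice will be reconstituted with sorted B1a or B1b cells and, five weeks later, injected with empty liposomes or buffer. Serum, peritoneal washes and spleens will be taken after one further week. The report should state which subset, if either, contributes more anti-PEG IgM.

Most analysts would begin by testing anti-PEG titers between the two arms, possibly after dividing by B cell recovery. We will not rely on that alone, because six weeks may be long enough for B1a recipients to carry both subsets while B1b recipients remain largely unchanged. Antibody from CD5-negative cells would then be attributed to B1a cells, shrinking or erasing a real difference. The main analysis will therefore use each animal's recovered subset counts.

1. Each wash will be counted and linked to serum from the same animal.
2. B1 cells will be defined as CD19-positive, IgM-high, IgD-low, CD43-positive and CD23-negative. CD5 will be applied afterward, with a threshold based on a fluorescence-minus-one control and unmanipulated wild-type cells.
3. Both subsets will be enumerated in all animals as live cells in the wash × subset fraction of live cells. These counts will be reviewed by arm before the serology.
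4. Anti-PEG IgM will be measured by ELISA, with total IgM documenting graft function.
5. Anti-PEG IgM in liposome-treated mice will be plotted against B1a, B1b and total B1 counts. Spearman coefficients will be reported with within-arm trends, since arm differences can generate pooled associations.
6. Where sample size permits and the subset counts are not strongly correlated, we will compare b and c in log(anti-PEG IgM) = a + b × log(B1a + 1) + c × log(B1b + 1). Otherwise, no model will be fitted.

A subset will be named as the likely contributor if titers follow its count more closely than they follow total B1 number, which reflects general engraftment. Splenic antibody-secreting cells will be counted to capture responders that left the cavity, and buffer-treated recipients will show whether composition changes without stimulation. Conclusions will concern phenotype only, as the donors carry no distinguishing markers.

Evidence for graft drift is limited, varies between laboratories, and may not extend to liposomes. The analyst must check it at step 3 and may interpret the arm comparison directly if sorted phenotypes persisted.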